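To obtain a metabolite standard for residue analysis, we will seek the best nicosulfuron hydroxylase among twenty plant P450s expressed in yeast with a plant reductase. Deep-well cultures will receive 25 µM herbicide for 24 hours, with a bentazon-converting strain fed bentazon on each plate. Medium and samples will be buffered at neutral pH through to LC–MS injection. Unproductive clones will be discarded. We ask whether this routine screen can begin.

Acid hydrolysis is the first concern with a sulfonylurea, but neutral buffering deals with it. My reservation is that the screen is checked with one compound and makes its decisions on another. A control vouches only for the steps that it shares with the test. If the test compound meets an obstacle of its own, the run looks healthy while good catalysts score zero.

In this proposal, the unshared step is probably entry into the cell. Yeast cultures that convert bentazon can yield no detectable product from nicosulfuron at this dose and duration, although microsomes from them hydroxylate it readily. Every plate could pass inspection while the enzyme you want goes in the bin. Whether different feeding conditions would help is unknown.

Please move the primary screen to microsomes before starting. Use 100 µL reactions with 250 µg protein, 200 µM nicosulfuron and 1 mM NADPH, for 20 minutes at 28 °C, extending to 120 for weak candidates. Replace the bentazon control with maize CYP81A9 acting on nicosulfuron, and require NADPH-dependent product above the empty-vector background.

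Do not carry that choice over automatically to later standards. Pinoxaden and clodinafop can give products in cells and none in microsomes. For any herbicide not validated in microsomes, even a well-expressed clone should have a 24-hour feeding test, against empty-vector yeast, before it is discarded.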